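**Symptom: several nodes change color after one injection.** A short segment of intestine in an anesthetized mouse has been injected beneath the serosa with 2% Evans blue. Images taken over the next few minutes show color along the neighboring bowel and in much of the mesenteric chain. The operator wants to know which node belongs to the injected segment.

**Likely cause:** At 2%, both Evans blue and Chicago blue travel too widely to resolve one segment's drainage.

**Remedy:** In a fresh mouse, give 10 µl of black Chinese calligraphy ink subserosally. Expect a confined spot and a marked node within seconds, and capture the image at one minute. Avoid India ink and graphite, which look similar but do not visibly leave the deposit.

**Check:** Support is qualitative and limited to the AMI brand. Verify that your supply stays compact in the ileum and blackens a vessel and node within a minute.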